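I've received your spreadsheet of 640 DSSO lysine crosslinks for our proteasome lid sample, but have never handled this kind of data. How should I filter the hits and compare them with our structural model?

I'd filter by identification confidence first, then measure the surviving links on your model. Keep those steps separate, because discarding links that don't fit would bias the comparison.

First check whether the 640 rows are spectrum matches or unique residue pairs, since one pair can appear many times. Aim for a 1% false discovery rate at the residue-pair level, or 5% for exploration, estimated separately for links within and between subunits, because false hits concentrate in the latter. This requires the search output with decoys if the sheet lacks those estimates. Then remove decoys, contaminants and monolinks (reagent attached at only one end), merge duplicates, and flag ambiguous sites. Favor pairs seen in at least two replicates, if available, with good fragmentation of both peptides.

Before mapping, check that the searched sequences match your model's numbering, as tags and missing initiator methionines often cause offsets. Use xiVIEW for an overview of subunit contacts, and XMAS in ChimeraX or PyXlinkViewer in PyMOL to measure distances between alpha carbons. For DSSO, count up to 30 Å as satisfied, 30 to 35 Å as borderline, and anything longer as violated. Links to unmodeled residues are untestable, and those only a few residues apart in sequence tell you little.

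Plot the distances against those of random lysine pairs in the model, and report the fraction satisfied within and between subunits separately. Roughly 85 to 90% is reassuring for a fairly rigid complex. Missing links aren't evidence against a contact, since many peptides go undetected.

Finally, look at where the violations fall. Isolated ones often reflect misidentifications or flexible loops, so inspect their spectra. Several joining the same two regions suggest movement or a misplaced domain. The free lid differs in conformation from the lid in the 26S proteasome, so compare both before rebuilding anything. If a cluster fits neither, consider links between aggregated particles, then try restrained modeling in HADDOCK or IMP.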